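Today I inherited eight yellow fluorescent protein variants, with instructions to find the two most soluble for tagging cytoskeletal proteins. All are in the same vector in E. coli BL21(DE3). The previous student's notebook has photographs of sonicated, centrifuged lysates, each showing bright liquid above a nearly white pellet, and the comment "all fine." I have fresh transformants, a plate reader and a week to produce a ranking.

Those photographs only tell me "extractable by sonication, solubility undetermined." A protein can fold and fluoresce yet aggregate, and sonication can move it into the supernatant, probably as fragments too small to pellet. The crucial change is to extract with mild detergent and leave the sonicator off.

1. I'll grow replicate cultures with identical temperature, maturation time and freezing history, including mEGFP, empty vector and, if available, a known aggregator.
2. I'll weigh the pellets, add 4 mL of B-PER per gram of wet cells, and vortex gently until uniform, avoiding bubbles.
3. I'll rock them for 15 minutes at room temperature. If viscosity is troublesome, every tube gets nuclease.
4. After saving some total lysate, I'll spin the rest at more than 20,000 × g for 10 minutes.
5. I'll collect each supernatant and resuspend its pellet to the same volume in B-PER.
6. I'll read supernatant (S) and pellet (P) fluorescence, diluting into the linear range and subtracting empty-vector background. My ranking is by S/(S + P), and S + P should roughly match the total.

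Intact cells also leave fluorescence in the pellet, so poor mEGFP extraction means improving lysis throughout, perhaps with a freeze-thaw cycle. Gaps smaller than the variation between replicate cultures count as ties. I'll also run the fractions on SDS-PAGE to catch dark, misfolded protein.

The support for this is practical experience, results elsewhere are mixed, and the size of the bias is unknown. I'll therefore split a few cultures and lyse them both ways. If mEGFP extracts fully either way, a variant that extracts well only with sonication is probably aggregating.

Good extraction doesn't establish that a protein is monomeric. My two finalists will go through size-exclusion chromatography, ideally with light scattering, followed by the organized smooth endoplasmic reticulum assay and test fusions in mammalian cells.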